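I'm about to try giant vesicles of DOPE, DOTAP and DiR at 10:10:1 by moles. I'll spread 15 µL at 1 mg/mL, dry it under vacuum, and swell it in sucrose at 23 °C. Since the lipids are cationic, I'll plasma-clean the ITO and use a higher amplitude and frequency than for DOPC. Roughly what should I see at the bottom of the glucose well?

Your adjustments all address one property of the major ingredients, while the smallest ingredient has had no say in the design. That is risky in any self-assembling system. What the molecules build depends on everything present, and driving a process harder may achieve little if an additive has changed the starting structure.

In your film the additive is DiR, at close to 5 mol%. At that loading, aromatic dyes encourage DOPE/DOTAP to form nonlamellar junctions from about 20 °C upward. The likely consequence is that the stacked membranes are tied together and cannot balloon out, although that link is inferred. The practical outcome is clear: expect an essentially bare floor, with perhaps a few multivesicular objects floating above it. It would be tempting to blame the coverslip and start changing coatings.

What is missing is cold. Pick the swelling temperature for the mixture with its dye included, so that it is lamellar, even though it is already fluid on the bench. Keep your film and plasma treatment, fill with 150 mM sucrose, and hold the chamber at 3 ± 1 °C for three hours. Find the amplitude by increasing it from your DOPC value in cold runs, watching size as well as number. Allow 30 minutes at 20 °C for settling in matched glucose. If the floor is still bare, measure the chamber's actual swelling temperature before changing the glass.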